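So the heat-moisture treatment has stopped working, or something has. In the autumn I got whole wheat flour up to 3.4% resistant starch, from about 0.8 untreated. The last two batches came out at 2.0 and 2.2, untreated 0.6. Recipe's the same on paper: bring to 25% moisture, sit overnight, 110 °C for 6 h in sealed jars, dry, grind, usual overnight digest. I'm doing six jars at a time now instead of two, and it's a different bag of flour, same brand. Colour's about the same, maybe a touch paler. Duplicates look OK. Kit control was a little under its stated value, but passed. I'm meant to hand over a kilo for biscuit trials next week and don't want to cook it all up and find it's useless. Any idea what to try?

My best bet is that six jars heat more slowly than two, so the flour gets less time at temperature. Paler colour fits that, or moisture escaping from the lids. But your untreated value fell too, which could be the new flour or the assay. A different pancreatic α-amylase lot can shift raw wholemeal this much while the kit control passes, and might do the same to treated flour.

- Check whether that lot has changed since autumn. If so, first assay treated and untreated flour with both lots, if you can. If the old lot restores your numbers, the treatment still works.
- Run two jars exactly as in autumn, one with new flour and one with old if any remains. If both recover, blame the load. If only the old does, blame the flour.
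- Weigh the sealed jars before and after heating. Replace the seals if they lose more than about 1 g per 100 g of contents.
- Measure the new flour's moisture and recalculate the water, since a few points matter.
- Probe the centre of a jar in both load sizes, if you can keep it sealed, and extend the six-jar run by the extra warm-up time. Space the jars well apart.
- Assay any leftover autumn product alongside. If that also reads near 2, suspect the assay and make fresh enzyme, though that won't cure a lot difference. Batches that match it are probably fine.

That should take about three days. If two jars work, make the kilo in pairs at the original fill depth, and assay each batch before blending. If time runs short, start those pairs now, and give the biscuit team the blend's value and the untreated value, measured with one enzyme lot.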